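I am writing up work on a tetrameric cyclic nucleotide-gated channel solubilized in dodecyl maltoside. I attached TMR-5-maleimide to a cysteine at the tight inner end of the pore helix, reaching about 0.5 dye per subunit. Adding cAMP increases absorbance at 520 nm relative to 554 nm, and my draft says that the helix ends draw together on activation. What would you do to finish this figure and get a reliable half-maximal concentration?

Measure fluorescence anisotropy across the cAMP titration before saying that the helices approach. Your growing band shows more stacked dye pairs, which could also result from the ends spreading. With so short a tether, crowded rhodamines may be unable to lie face to face until the bundle relaxes. Support for this is still slim, so check the band in established open and closed conditions and present it as a state marker.

Prepare a second sample at 0.08 dye per subunit, where most labeled channels have one dye. For both samples, collect all four vertical and horizontal polarizer combinations and compute r = (IVV − G·IVH)/(IVV + 2G·IVH), taking G = IHV/IHH.

Homo-FRET between neighbors should depress r in your original sample. If cAMP relieves that depression, the ends separate, and if it deepens it, they approach. Trust this only if the sparse sample holds steady and mean lifetimes are unchanged by labeling or cAMP. Transfer to dark dimers can shorten lifetimes and inflate r.

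Take your half-maximal concentration from a sigmoid fitted to anisotropy and compare it with functional data. Fit the absorbance separately, since its midpoint may differ.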